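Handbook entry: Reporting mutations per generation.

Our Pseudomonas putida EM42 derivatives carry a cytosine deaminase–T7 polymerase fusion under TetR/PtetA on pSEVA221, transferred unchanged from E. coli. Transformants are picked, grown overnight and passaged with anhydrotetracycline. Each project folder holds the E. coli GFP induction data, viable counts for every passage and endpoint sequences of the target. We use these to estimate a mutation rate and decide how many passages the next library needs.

Count generations from plasmid entry unless you have shown that the cassette is off without inducer in this strain. Although regulated in E. coli, it can be almost fully on in P. putida, even at low copy. Counting only induced passages then inflates the rate and makes the next library's schedule too short.

1. Put GFP in the identical cassette and backbone. Expect about 1-fold induction, but verify it. The evidence covers one cassette, lineage and dose, and other labs obtain regulation from Tet designs, including some named TetR/PtetA.

2. Run cytometry on both hosts at zero, one and two hours, with and without 0.5 µM anhydrotetracycline. Include empty-vector cells, because untreated cells cannot be assumed dark.

3. Compute (induced − empty)/(uninduced − empty) from medians. Bright, coincident peaks and a value near one mean continuous expression. Titration is worthwhile only when the peaks separate.

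4. Set the time window accordingly. For continuous expression, include recovery, colony growth and the overnight culture. Better still, sequence a starting sample and divide the increase in mutations per clone by the intervening generations. Each passage contributes log2(final cells/initial cells).

5. Use unselected clones for that calculation. Clones picked for loss of function already carry an inactivating change, so they do not represent the population.

6. Keep separate rates for each deaminase and repair background, with matching polymerase-only controls. Removing uracil-DNA glycosylase greatly increases the lamprey fusion's output. If a second switch controls a repair inhibitor, measure mutagenesis with and without its inducer, since it may also be active throughout.

7. Estimate the generations needed as the desired mutations per clone divided by the corrected rate. If the library needs a defined start or stop, change or retune the regulator first, because withholding inducer will not pause a constitutive cassette.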